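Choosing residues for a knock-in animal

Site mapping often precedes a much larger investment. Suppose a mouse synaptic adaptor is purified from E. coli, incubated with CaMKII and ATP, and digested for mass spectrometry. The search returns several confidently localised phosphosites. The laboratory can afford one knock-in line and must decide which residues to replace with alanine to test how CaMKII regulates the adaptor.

The choice cannot be made from this list, because a spectrum locates phosphate without revealing its origin. E. coli kinases can modify a foreign protein on serine, threonine and tyrosine, even when it has no kinase domain. A convincing site may therefore predate the reaction, and may never be used in the mouse. The frequency of this background is poorly known, so it has to be measured in the preparation at hand.

First, examine untreated adaptor from the batch used in the reaction. Blot it with phospho-antibodies and analyse it by mass spectrometry, allowing modification of all three residues. Inspect multiple bands separately, as fast migration does not imply absence of phosphate. If nothing is detected, ordinary controls are enough.

Second, divide that batch among a complete reaction and controls with no kinase, inactive kinase and no ATP. Include a reaction without adaptor. Phosphatase pretreatment cannot replace these controls, since some phosphate may resist it. If it is used, measure what remains and remove or inhibit the phosphatase before proceeding.

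Third, and most importantly, map treated and untreated samples together. For each phosphopeptide, calculate:

Gain = (signal ÷ adaptor amount) with kinase − (signal ÷ adaptor amount) without kinase.

Retain sites that reproducibly appear or increase, and only with ATP and active CaMKII. An intense but unchanged site fails this test, whereas a site present initially can pass if it rises. Record regions without peptide coverage as unknown.

Fourth, mutate the retained sites and check that new incorporation falls. Gamma-labelled radioactive ATP is the best readout because each mutant is a separate preparation, and the label ignores whatever phosphate it brought along.

Finally, seek evidence that the surviving sites are phosphorylated in mouse tissue. Agreement with prediction software does not establish this. Residues that pass these checks are reasonable candidates for the knock-in.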